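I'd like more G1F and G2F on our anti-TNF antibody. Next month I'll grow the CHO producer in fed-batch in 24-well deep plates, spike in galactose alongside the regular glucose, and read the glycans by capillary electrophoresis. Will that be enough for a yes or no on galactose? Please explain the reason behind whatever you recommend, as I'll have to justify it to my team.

It can give you a yes, but not a safe no. Galactose can do little as a spike yet work when substituted for much of the glucose. Results differ between labs, so compare replicated glucose-only, spiked and substituted wells, measuring titer too. For substitution, swap 83.3% of each glucose feed for galactose, also test twofold lower fractions, and specify mass or moles.

The reason is unknown. A spike might leave galactose too scarce relative to glucose, or substitution might simply deliver more, earlier and more often. Say no only if neither regimen helps.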